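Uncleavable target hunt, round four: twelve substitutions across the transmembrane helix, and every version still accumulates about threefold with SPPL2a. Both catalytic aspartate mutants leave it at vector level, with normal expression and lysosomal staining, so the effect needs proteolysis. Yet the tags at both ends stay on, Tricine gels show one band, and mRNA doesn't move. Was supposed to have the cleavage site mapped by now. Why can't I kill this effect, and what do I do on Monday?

You probably can't kill it because your protein isn't a substrate, and the effect may not need proteolysis. Catalytic aspartates can also help bind and protect an uncleaved partner, so both mutants could lose binding along with cleavage. That needs testing for SPPL2a. Alternatively, it cuts a factor that sends yours for degradation. Next come altered lysosomal trafficking from overexpression and, less likely, increased translation. I'd stop making helix mutants.

On Monday, start making several substitutions in SPPL2a's PAL motif, leaving both aspartates intact. Keep one with normal expression and localisation but no cleavage of a known substrate, such as CD74. Compare it with vector, wild type and both aspartate mutants for accumulation and co-immunoprecipitation, correcting for target recovered. If it reproducibly keeps the threefold rise, proteolysis isn't required, and binding lost only in the aspartate mutants favours protection. If all three mutants lose the rise but still bind, favour proteolysis. If all lose binding too, the question stays open.

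Meanwhile, transfect the original target with vector, wild type or one dead mutant. The next day, treat each for six hours with DMSO, 100 nM bafilomycin A1 or 10 µM MG132, checking LC3-II and ubiquitin to confirm the drugs worked. If one lifts the controls to the wild-type level and SPPL2a adds nothing further, you have the likely degradation route. Include an unrelated, lysosomally degraded membrane protein in the same backbone. If that rises too, suspect a general effect and titrate the protease down.

Later in the week, run a cycloheximide chase at 50 µg/ml for 0, 2, 4 and 8 hours, normalising each condition to its own starting level. Slower decay with wild type means stabilisation, while equal decay calls for a short metabolic pulse to measure synthesis. Lyse one set directly in SDS, in case the protein has simply become easier to extract.

If it is stabilised, mutate its cytosolic lysines and sorting motifs, looking for a version that starts high and no longer responds. Check too whether SPPL2a knockout or the inhibitor SPL-707 lowers the endogenous protein. If the mutants favour proteolysis, compare membrane proteomes from wild-type and dead-mutant cells, prioritising type II and tail-anchored proteins depleted by the active enzyme. Knocking down the right one should mimic SPPL2a.

Tell whoever expects the cleavage site that there probably isn't one. Your twelve mutants, retained tags and Tricine gels already make the first figure.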